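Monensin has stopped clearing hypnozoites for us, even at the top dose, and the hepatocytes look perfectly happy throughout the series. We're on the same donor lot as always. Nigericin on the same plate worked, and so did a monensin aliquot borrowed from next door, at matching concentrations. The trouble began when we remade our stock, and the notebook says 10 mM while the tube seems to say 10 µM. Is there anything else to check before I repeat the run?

The new stock is almost certainly the problem, since the borrowed monensin and the nigericin both worked. If it really is 10 µM, every dose was a thousandfold too low, which fits your results. I would make three checks, in this order.

1. Recalculate the concentration from the recorded mass and volume. Monensin sodium at 10 mM is about 6.9 mg/mL. You are unlikely to have weighed out a 10 µM stock directly, so look for an intermediate dilution that was mistaken for the master tube.
2. Check the solvent and look for crystals. The sodium salt dissolves much better in ethanol or methanol than in DMSO, so incomplete dissolution could also leave you underdosing. Ask next door what they use.
3. If both look right, check the name, lot and storage of the powder.

Whatever you find, make a fresh stock and freeze it at −20 °C in tightly capped, single-use aliquots with printed labels. On the repeat, run it beside the borrowed monensin as a full dilution series with matched vehicle controls. If the curves overlap, you are done. If only yours fails, order new powder and use nigericin as your control meanwhile.

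Flag any runs that used the suspect tube. Those normalised to monensin can often be rescued by reanalysing against vehicle wells.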